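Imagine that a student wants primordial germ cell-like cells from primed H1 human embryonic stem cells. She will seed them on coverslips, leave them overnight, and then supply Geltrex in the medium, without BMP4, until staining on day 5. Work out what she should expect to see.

1. What will probably grow?

She should expect mostly epiblast-like cysts or amniotic tissue, without germ cell-like cells.

2. What would 4% Geltrex at 2 hours, with ROCK inhibitor still present, give?

It gives a few percent germ cell-like cells by day 3. Timing likely explains the contrast, but inhibitor overlap and staining day also differ.

3. How should she proceed?

She should run the entire 2-hour schedule beside a 24-hour overlay, count cells co-expressing TFAP2C, NANOG and SOX17 on days 3 and 5, and keep the more productive schedule.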